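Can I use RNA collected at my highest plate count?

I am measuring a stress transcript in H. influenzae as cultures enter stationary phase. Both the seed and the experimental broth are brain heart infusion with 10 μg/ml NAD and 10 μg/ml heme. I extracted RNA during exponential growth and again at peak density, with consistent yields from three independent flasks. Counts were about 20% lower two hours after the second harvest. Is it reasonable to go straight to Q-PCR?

Yes, go ahead. A modest late decline is a warning when H. influenzae is starved of heme, because its RNA can be unreliable by the time counts peak. That calls for a richer seed culture, around 2 μg/ml heme, before the earlier samples can be trusted. Your cells had ample heme in both broths, so that cause is absent, and some loss in stationary phase is ordinary. Check as usual that your reference gene is stable across growth phases, then calculate 2^(−ΔΔCt) with the exponential sample as calibrator.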